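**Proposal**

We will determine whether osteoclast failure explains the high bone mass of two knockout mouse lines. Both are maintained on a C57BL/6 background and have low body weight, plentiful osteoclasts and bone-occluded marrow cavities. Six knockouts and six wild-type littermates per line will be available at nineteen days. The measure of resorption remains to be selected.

**Review**

Genetic background is the usual objection, but littermate controls answer it.

The difficulty is unequal cell numbers, since an aggregate readout can make a large, ineffective population look competent. Similarly, a bacterial mutant can seem fully inflammatory, probably because macrophages take up more of it. Here, numerous osteoclasts probably have that masking effect. The standard serum marker, CTX, can be high with resorption nearly abolished, so you might reject a correct hypothesis.

Please specify direct assays for both lines. Correcting CTX with the osteoclast marker TRAcP 5b is insufficient, as either knockout might compromise its secretion. Given the occluded marrow, differentiate splenocytes from all animals using 25 ng/ml M-CSF and 50 ng/ml RANKL, and make resorbed area per osteoclast on bone slices the primary endpoint.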